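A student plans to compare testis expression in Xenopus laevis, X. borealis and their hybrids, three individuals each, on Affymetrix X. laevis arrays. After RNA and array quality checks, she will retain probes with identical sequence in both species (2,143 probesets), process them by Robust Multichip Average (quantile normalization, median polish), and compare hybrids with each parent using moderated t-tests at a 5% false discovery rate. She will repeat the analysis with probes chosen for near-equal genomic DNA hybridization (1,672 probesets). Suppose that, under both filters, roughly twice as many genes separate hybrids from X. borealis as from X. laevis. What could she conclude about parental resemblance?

I'll start with a transcript in the testis. It is extracted, copied, labelled and offered to a probe designed for X. laevis. The obvious place to lose it is at hybridization, where a mismatched borealis copy would wash away and make hybrids look more like laevis. But her main filter keeps only probes identical in both species, which closes that route. The genomic DNA filter is weaker evidence of identity, so I'd treat it as support and let the sequence-matched set carry the conclusion.

Next the intensity enters quantile normalization, which discards differences in overall distribution. Could that create the asymmetry? It could distort things if many mismatched probes dragged down the borealis distribution, but she removes those first. Otherwise, a large share of the retained transcripts would have to shift mainly one way in one group. With about two thousand probesets from the same organ in related frogs, I expect modest distortion, unlikely to double a count. Median polish then removes probe affinities that are shared across samples.

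Finally, the difference becomes a significant call, and small or noisy differences get left behind. More variable laevis males could shorten their list, and counts near a threshold can exaggerate a gap. Variance moderation softens this, and nothing here suggests unequal scatter. The fold changes from the same analysis will show how large the gap really is.

I think she can conclude that, for the genes assayed, hybrid testis expression resembles X. laevis more closely than X. borealis, and that this holds under both filters. It doesn't mean hybrids are exactly twice as close, or that laevis alleles are preferentially expressed, since these probes cannot distinguish the alleles. The resemblance describes whole testis, including its mix of cell types, and a conserved subset of the transcriptome.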